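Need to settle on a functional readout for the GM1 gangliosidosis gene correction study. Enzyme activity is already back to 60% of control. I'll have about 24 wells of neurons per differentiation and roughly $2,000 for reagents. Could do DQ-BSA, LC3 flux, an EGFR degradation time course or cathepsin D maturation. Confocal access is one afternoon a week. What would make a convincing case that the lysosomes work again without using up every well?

I'd use DQ-BSA and pair it with GM1 staining. None of your four options measures storage, and reviewers will first want to see that the stored substrate has cleared.

Assuming the 24 wells cover control, uncorrected and corrected neurons, give each line two for GM1, two for DQ-BSA and one for DQ-BSA with 100 nM bafilomycin A1. That leaves nine spare. Repeat over three differentiations, treating each as one replicate.

Load DQ-Red BSA at 10 µg/mL for about 6 hours with a fixable far-red dextran to correct for uptake, starting bafilomycin an hour earlier. Fix in 4% PFA shortly before your confocal afternoon. For storage, use fluorescent cholera toxin B after mild saponin permeabilization, since Triton can extract gangliosides. Measure only the signal within LAMP1-positive compartments, because healthy neurons have abundant surface GM1. These reagents should fit your budget.

Pilot uncorrected against control neurons first, as storage builds with culture age and you need a defect to rescue. If DQ-BSA doesn't separate them, use LAMP1 area from the same GM1 images and blot spare wells for cathepsin D maturation. Any leftover money is best spent confirming GM1 by LC-MS. I'd skip LC3 flux unless autophagy is central to your claim.

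An EGFR time course takes too many wells and could miss both defect and rescue, since neurons can degrade one receptor normally while another persists. If you want a receptor readout, blot baseline and one late timepoint for both EGFR and a lipid raft receptor, such as the coxsackievirus and adenovirus receptor triggered with canine adenovirus type 2 fiber knob. Pilot that too, as it may be unaffected in GM1.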